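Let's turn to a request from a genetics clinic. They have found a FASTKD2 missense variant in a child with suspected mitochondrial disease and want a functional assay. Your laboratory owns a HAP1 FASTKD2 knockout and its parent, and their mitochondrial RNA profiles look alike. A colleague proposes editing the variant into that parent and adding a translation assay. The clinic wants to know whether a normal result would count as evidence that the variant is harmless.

An edited cell can reveal a protein's loss only if the starting cell made that protein. And wild-type HAP1 can lack detectable FASTKD2, both message and protein. In that case, parent, knockout and variant should all look alike, however damaging the variant is. You could falsely reassure a family. Now, other HAP1 stocks do appear to express it, and we don't know how common either state is, so you have to look at yours.

What do you run? Put your parent beside 143B, which expresses FASTKD2, and do RT-PCR and immunoblots. Cover the five relatives too, each with a positive control. Load enriched mitochondria as well as lysate, and probe a mitochondrial marker.

If FASTKD2 is absent, move to an expressing line, or introduce normal cDNA, variant cDNA and empty vector in parallel. Remember that any relative knocked out in that stock leaves two members gone.

Once you have the engineered cells, blot the family again, since losing one member can drag another down or drive it up. Only when your assay distinguishes functional FASTKD2 from none can a normal result help the clinic.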